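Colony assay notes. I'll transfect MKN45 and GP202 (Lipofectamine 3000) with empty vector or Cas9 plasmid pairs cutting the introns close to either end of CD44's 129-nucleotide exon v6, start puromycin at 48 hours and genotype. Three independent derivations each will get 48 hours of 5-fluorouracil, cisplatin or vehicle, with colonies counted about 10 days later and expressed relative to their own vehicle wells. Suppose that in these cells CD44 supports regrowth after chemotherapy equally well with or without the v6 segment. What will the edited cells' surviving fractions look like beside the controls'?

Cutting in both flanking introns removes v6 with its splice sites. Could that cost the cells CD44 altogether? It would take a frameshift or badly disrupted splicing, but 129 nucleotides is exactly 43 codons, the neighbouring exons keep their splice sites, and v6 is an exon that cells routinely skip. The edited cells should still make CD44, lacking only that segment.

That shorter protein supports regrowth equally well, and normalising to each derivation's own vehicle wells removes differences in plating efficiency. Both drugs will reduce colony numbers, but in MKN45 and GP202 alike, the edited cells' surviving fractions should match the empty-vector controls' within the scatter between derivations.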